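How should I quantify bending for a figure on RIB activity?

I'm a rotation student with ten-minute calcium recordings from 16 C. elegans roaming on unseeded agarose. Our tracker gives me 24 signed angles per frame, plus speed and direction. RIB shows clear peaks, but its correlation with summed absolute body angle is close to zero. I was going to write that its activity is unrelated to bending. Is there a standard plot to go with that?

A crawling worm's posture is a blend of rhythmic undulation and turning, and their strengths are inversely related. Your sum can thus hide a rise in one behind a fall in the other. Even side-specific or phase-based tests can miss that, so hold off on your sentence.

Pool wild-type frames containing both travel and turns, and run PCA on the angles. Call the top two eigenvectors e₁ and e₂. For every posture θ, compute u = (θ·e₁)e₁ + (θ·e₂)e₂, then U = Σ|uᵢ| for undulation and T = Σ|θᵢ − uᵢ| for turning. Make sure u looks like a travelling wave and T climbs when the path bends.

The figure you want shows U, T and your original sum averaged around RIB peaks, using forward locomotion alone. Compare windows a second or two long, with time-shifted traces and a calcium-insensitive fluorophore as controls. Weak overall correlations don't rule out a clear effect there.

The neural precedent is just one cell, so let your plot decide. If both modes are flat across animals, report that.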